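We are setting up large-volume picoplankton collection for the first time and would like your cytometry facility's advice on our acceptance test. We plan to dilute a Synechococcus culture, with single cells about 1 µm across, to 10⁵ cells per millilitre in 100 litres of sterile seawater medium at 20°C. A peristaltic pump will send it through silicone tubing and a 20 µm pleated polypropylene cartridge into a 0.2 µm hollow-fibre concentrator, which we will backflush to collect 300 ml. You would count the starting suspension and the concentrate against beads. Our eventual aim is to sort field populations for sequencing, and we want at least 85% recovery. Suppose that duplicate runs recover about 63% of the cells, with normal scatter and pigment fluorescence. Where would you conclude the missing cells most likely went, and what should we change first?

Let's first ask whether the cells are really missing. We start with 10⁵ per ml × 100,000 ml = 10¹⁰ cells, so full recovery in 300 ml would give about 3.3 × 10⁷ per ml. At that density we risk counting several cells as one event, even while the starting sample and beads read properly. Normal scatter and fluorescence argue against heavy coincidence or clumping, though we should still count the concentrate diluted.

Could we be breaking them? Synechococcus is fairly robust, we have no osmotic shock, and the recovered cells look healthy, so pump damage seems unlikely. Smooth tubing offers little surface, and intact 0.2 µm fibres should not pass 1 µm cells.

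That leaves the two filters. We would naturally blame incomplete backflushing, since cells are pressed against the fibres and we release them with little liquid. But can we assume that they all get there? A 20 µm rating describes what a cartridge stops, without promising that everything smaller passes. Pleated polypropylene is typically a large, hydrophobic fibre mat, and seawater screens the charge repulsion that might keep cells off it. We could lose single cells there, beyond the reach of any backflush, while the survivors looked perfectly normal. For sequencing, that capture could also favour some populations over others.

Our two counts cannot separate these losses. The cartridge, however, does nothing useful for a single-cell culture, and removing it tests the question without altering the concentrator.

So we would provisionally blame the cartridge and first repeat the run with it bypassed. We expect recovery to improve, though with only modest confidence, because retention on the hollow fibres is a close rival. If it reaches 85%, we would qualify a simple 20 µm nylon screen for fieldwork. If it stays near 63%, we would turn to the backflush.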